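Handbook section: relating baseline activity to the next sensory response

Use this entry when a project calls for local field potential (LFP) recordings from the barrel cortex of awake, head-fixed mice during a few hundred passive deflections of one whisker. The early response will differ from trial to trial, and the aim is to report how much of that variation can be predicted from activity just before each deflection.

A quick analysis using the conventional 1–5 Hz power ratio understates predictability in this preparation. Tuning the band raises held-out variance explained by about half, though most variability stays unexplained.

1. Take one channel near layer 4, since extra channels add nothing after tuning. Avoid filters that leak the response backward in time.
2. Reserve 30% of trials, so that tuning cannot inflate the score.
3. Subtract onset voltage from the first 25 ms of each response. Reduce these waveforms to two principal components and bin each component's weights into quintiles, giving the classifier its targets.
4. Capture momentary voltage as activation: mean LFP over the last 10 prestimulus milliseconds minus the mean from −1000 to −200 ms.
5. From 2-s prestimulus spectra, divide power at 1–X Hz by power at 1–50 Hz, with X from 5 to 40.
6. Predict quintile means from both features with a Gaussian-kernel support vector machine. Choose X for each recording by five-fold cross-validation, because the best limit varies, typically lying near 27 Hz.
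7. Report variance explained on the reserved trials beside a shuffled-label control.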